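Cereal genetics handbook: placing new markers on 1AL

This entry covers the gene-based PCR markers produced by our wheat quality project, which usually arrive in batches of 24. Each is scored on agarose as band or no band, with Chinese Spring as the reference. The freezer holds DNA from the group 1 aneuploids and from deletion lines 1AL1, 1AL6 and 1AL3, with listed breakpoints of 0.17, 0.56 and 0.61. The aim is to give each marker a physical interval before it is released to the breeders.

1. **Confirm the arm with the nullisomic-tetrasomic and ditelosomic DNA.** This establishes where the product normally comes from. It does not validate any deletion breakpoint.

2. **Always run 1AL1 and 1AL3, and treat 1AL6 as supplementary.** 1AL6 (4511-18) retains some markers from the 0.61–1.00 bin. Its breakpoint was measured on the chromosome, but amplification needs only a surviving copy somewhere in the genome. Reading its bands as proximal can therefore misplace distal markers, with perfect repeatability.

3. **Put several well-spaced, known distal markers in each batch.** A lone control may fall in a part that really is missing.

4. **Sort the scores by breakpoint and verify nesting.** A marker lost from 1AL3 should also be lost from both other lines, and one lost from 1AL6 should be lost from 1AL1. Simple terminal deletions allow no other outcome.

5. **Repeat exceptions, and retire the boundary of any line with several confirmed ones.** Consult its records, since it may have further aberrations. 1AL6 has a deletion on 2BS, for example, although the suggestion that its retained DNA was translocated is unproven. Lines that nest can be scored in the usual way.

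6. **Assign intervals from this table.** It relies only on the two preferred lines.

| 1AL1 | 1AL3 | Interval |
|---|---|---|
| Band | Band | Centromere–0.17 |
| No band | Band | 0.17–0.61 |
| No band | No band | 0.61–1.00 |

7. **Cross-check against linkage maps or syntenic order.** These provide independent support, but expect some local discrepancies.

8. **If only 1AL6 was scored, release provisional labels.** Negatives are probably distal, but may be widely dispersed and must not become a sub-bin. Positives are "1AL, bin unresolved" and remain eligible for distal targets until 1AL3 or linkage places them.

9. **Record the seed lot and repeat the nesting check on new lots.** Documentation of this anomaly is sparse, and its frequency is unknown.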